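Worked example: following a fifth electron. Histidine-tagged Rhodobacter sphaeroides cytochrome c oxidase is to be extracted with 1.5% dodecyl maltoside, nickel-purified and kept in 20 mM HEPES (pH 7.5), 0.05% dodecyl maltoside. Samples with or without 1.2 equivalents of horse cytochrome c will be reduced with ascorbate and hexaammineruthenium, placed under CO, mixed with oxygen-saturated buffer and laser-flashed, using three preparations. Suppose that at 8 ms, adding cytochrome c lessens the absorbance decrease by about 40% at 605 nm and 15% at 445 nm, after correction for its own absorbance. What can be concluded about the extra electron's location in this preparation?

I start with four electrons in the enzyme, which oxygen consumes within a few milliseconds. The fifth passes from cytochrome c through CuA to heme a, and potentially on to heme a3 or CuB. It could remain at any of these stops, and the coppers are nearly invisible at these wavelengths. Ascorbate and hexaammineruthenium could supply more electrons, but at ordinary mediator concentrations little should arrive by 8 ms, and both samples contain them.

Heme a contributes roughly 80% of the change at 605 nm and a third at 445 nm. If half of it ends up reduced, I predict signal losses of 40% and about 17%, close to those supposed. Appreciable heme a3 reduction would make the 445 nm loss much larger.

Could detergent or lipid loss have shifted the potentials? A shift of about 60 mV changes an equilibrium tenfold, so it could matter when extrapolating to membranes. But dodecyl maltoside generally preserves this enzyme's activity, and any shift would change where the electron really sits without invalidating my reading of this sample.

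I conclude that at 8 ms roughly half an electron per enzyme is on heme a, with essentially none on heme a3. The remainder could be on cytochrome c, CuA or CuB, which these two readings cannot distinguish.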